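A mouse geneticist would naturally assume that a brain region with nearly normal RNA staining, supporting normal behaviour, has escaped a receptor deletion. Many of its neurons can nevertheless lack receptor currents. Their stained neighbours probably obscure them, and may be enough for the behaviour.

A pharmacologist can be fooled too. In kidney cells, an interleukin-1 antagonist can lower a control transcript sharply without touching induction of the Fas gene, probably because very little signal saturates Fas. Both readouts stay high on a fraction of the usual input.

**Exercise**

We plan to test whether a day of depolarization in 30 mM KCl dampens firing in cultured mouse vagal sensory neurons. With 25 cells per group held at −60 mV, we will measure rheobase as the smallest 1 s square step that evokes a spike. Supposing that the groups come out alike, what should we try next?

**Solution**

Begin by asking how little a cell needs in order to pass. Where a partial supply is sufficient, a normal score says little about what has gone. Here the remaining sodium current corresponds to the surviving receptors or unblocked signal, and the first spike to the stain or Fas. An abrupt step probably triggers that spike before inactivation can expose a shortage, so we might abandon a treatment that works.

In other sensory neurons, prolonged depolarization raises ramp rheobase, often with no clear change on steps. Whether vagal neurons do this needs checking.

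Change the stimulus before changing the treatment, and do not reject ramps for inactivating sodium channels. Run 1 s ramps and steps on every cell, choosing a ramp ceiling below which most pilot controls fire. Keep cells that fire only to steps, scoring their ramp rheobase as above the ceiling. Finally, count spikes at one, two, three and four times step rheobase. A concealed deficit should appear as higher ramp thresholds, more failures or fewer spikes.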